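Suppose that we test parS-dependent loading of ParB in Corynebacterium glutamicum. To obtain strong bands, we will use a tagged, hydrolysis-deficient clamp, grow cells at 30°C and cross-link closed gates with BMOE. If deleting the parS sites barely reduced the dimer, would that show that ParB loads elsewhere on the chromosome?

The assay counts occupants of a state whose exit is obstructed. Even a trickle can fill such a state. Similarly, paired sister astrocytes stay common in mouse cortex after division has almost stopped, probably because some never separate.

Closed clamps could likewise pile up without parS and be mistaken for loaded ones. In Bacillus subtilis, E78Q does close largely without parS, including off DNA. Restoring hydrolysis leaves T22C cross-linking barely detectable, apparently because much bound ParB is open. Neither measures loading.

Suspect the same in Corynebacterium, and check association directly. Perform ChIP-qPCR on hydrolysis-proficient ParB with and without parS, measuring recovery relative to input at those positions, their flanks and a distant locus. Use ChIP-seq to seek any other sites, and test the mutant alongside before claiming that it loads elsewhere.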